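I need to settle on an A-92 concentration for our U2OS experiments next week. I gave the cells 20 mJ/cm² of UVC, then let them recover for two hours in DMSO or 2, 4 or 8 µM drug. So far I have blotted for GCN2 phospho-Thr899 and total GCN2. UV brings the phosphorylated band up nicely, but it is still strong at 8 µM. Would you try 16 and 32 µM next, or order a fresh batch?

Your present doses may already work. A-92 can block eIF2α phosphorylation while Thr899 stays strong, and higher doses can themselves raise phospho-eIF2α.

Repeat the series with and without UV, measuring R, the ratio of phospho-Ser51 to total eIF2α. Calculate (R with UV and drug − R with DMSO alone) / (R with UV and DMSO − R with DMSO alone). Take the lowest dose bringing this near zero whose drug-only lane does not exceed baseline, whatever Thr899 shows. Experience elsewhere is mixed, so check that GCN2 knockdown gives similar suppression.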